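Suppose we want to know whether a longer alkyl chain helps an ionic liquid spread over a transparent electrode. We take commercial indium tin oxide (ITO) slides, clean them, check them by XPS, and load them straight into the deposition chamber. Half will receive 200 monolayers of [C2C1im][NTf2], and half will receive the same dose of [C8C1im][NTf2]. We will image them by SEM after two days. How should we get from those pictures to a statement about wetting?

Begin by asking what the liquid is touching. That takes some work when ITO carries a film of evaporated carbon. Such a film can hide the oxide from XPS and still open or come away after an imidazolium liquid is deposited, for reasons that remain unsettled. You then have to inspect it after dosing before you call anything wetting on carbon.

Now look at our slides. They go from cleaning to dosing with nothing applied in between. If you see ITO between droplets, you are seeing exactly the surface you meant to study. So we can use the ordinary method.

First, clean every slide identically, and keep the wait before loading the same. Oxides pick up organic material from the air, and that changes their wetting. Your XPS spectra tell you whether the slides start out comparably clean.

Second, deposit both liquids at the same rate and substrate temperature, following the amount with a quartz crystal microbalance. Match the doses, because adding liquid changes droplet size and merging all by itself. Make several independent slides for each liquid.

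Third, store them together and image each after the same two days. Choose your field positions beforehand, use consistent settings, and keep the exposure short so that the beam disturbs the liquid as little as possible. An undosed slide will help you tell dry oxide from a smooth liquid film.

Fourth, outline the liquid in each picture. Divide its area by the field area to get coverage. Where there are separate droplets, also record their number per unit area and their footprint sizes.

Finally, average within each slide, and compare the liquids using the variation between slides as your uncertainty. At comparable deposited volumes, greater coverage means more spreading. Keep the 200 monolayers, run the comparison as planned, and report the result as wetting on ITO.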